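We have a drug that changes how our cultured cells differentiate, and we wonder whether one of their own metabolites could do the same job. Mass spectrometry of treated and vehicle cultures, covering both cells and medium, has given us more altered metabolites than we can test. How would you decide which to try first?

Start by profiling a related drug that reaches its target without producing your phenotype, alongside your drug and vehicle. Favor metabolites altered only by the active drug, whatever the size or sign, because big responses are often incidental.

Keep the ones that decline, as cells may be releasing them. Dilution can hide this from your software, so integrate each candidate directly in the raw medium files without a cutoff. Advance any that rise and retain those you cannot see.

The supporting evidence is slim, so verify your favorites with dose and viability tests.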